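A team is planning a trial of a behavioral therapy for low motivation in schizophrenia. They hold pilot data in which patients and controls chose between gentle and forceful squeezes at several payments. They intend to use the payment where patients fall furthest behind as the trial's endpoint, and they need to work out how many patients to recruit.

Most people would put the pooled group difference into a power calculator. To see how that can mislead, consider what generates it.

Suppose a fraction p always chooses hard, while the remainder do so with probability f(r) at reward r. Adding their contributions gives

m(r) = p + (1 − p)f(r).

Subtracting across rewards gives

m(high) − m(low) = (1 − p)[f(high) − f(low)].

Patients' p can be around triple that of controls. For illustration, take 0.25 and 0.08. If both groups have f(low) = 0.2, their means are 0.40 and 0.26, so patients appear more willing. If f(high) is 0.75 in patients and 0.80 in controls, both means are a little over 0.81. The deficit the team wants to treat has vanished. A mixed model with normal random effects may not recover it.

We therefore need p and f separately, which dictates the steps to prespecify:

1. Graph individual choices by payment, marking always-hard and always-easy people separately.
2. Tabulate both types by group and apply Fisher's exact test. Findings vary between labs, so use the pilot's own rates.
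3. Name a primary analysis, then fit a mixed logistic regression including and excluding them, with group, reward, their interaction, age, sex, site, and participant intercepts and slopes.
4. Obtain both fits' group contrasts and confidence intervals at every payment and for high minus low.
5. Compare marked and unmarked people on symptoms and calibrated force, adjusting for diagnosis.
6. Examine symptom associations in both samples.

The first equation also shows that exclusion, which selects on the outcome, lowers the mean more where p is larger. If the fits conflict, report prevalence and the flexible responders' contrast as separate findings.

Only then choose the endpoint. If the flexible-only analysis needs n patients, recruit n divided by the flexible fraction. Allowing for the loss of a quarter means recruiting n/0.75.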